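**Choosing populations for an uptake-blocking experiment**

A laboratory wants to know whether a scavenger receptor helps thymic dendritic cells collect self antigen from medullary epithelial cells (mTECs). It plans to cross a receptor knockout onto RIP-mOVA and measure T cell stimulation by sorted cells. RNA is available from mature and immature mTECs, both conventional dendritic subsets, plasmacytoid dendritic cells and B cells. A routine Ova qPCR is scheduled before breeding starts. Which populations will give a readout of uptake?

Presentation measures uptake only in cells that cannot make the antigen. Otherwise, a knockout could block uptake yet leave presentation intact, and the receptor would be wrongly dismissed.

Routine qPCR is unlikely to settle the choice. RIP-mOVA gives Ova signal across several antigen-presenting subsets, dendritic cells included, whereas RIP-OVAhi gives it only in mature mTECs despite sharing the promoter. Chimeras assigning tolerance to stroma do not locate RNA either. The broad signal may be antisense, since random primers copy both strands, as does oligo-dT when both are polyadenylated.

1. Survey all candidate populations beside matching nontransgenic cells, presuming none negative. Keep some RNA unconverted.
2. Express Ova and an epithelial marker relative to mature mTECs as 2^(−ΔΔCt). Ova far above the marker argues against carryover. Pure sorts, DNase and clean no-RT wells do not exclude antisense RNA.
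3. Resolve the strands, as the decision chiefly rests on this. Prime one reverse transcription with the reverse primer to copy sense RNA and another with the forward primer to copy antisense. Measure self-priming with enzyme but no primer, and adopt tagged primers if it is substantial.
4. From standard curves, estimate sense (S) and antisense (A) copies above background. Report S and S/(S+A) for each population.
5. Confirm the location by in situ hybridization for sense Ova with cell markers.
6. Select populations that lack sense RNA yet stimulate specific T cells without added peptide.

If dendritic cells remain ambiguous, consider crossing onto verified RIP-OVAhi instead. Its antigen is secreted rather than membrane-bound, however, which may change the uptake route.

The antisense explanation is unproven, and RIP-mOVA dendritic cells may truly express Ova. Validate the strand assay on RNA of known orientation before committing to the cross.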